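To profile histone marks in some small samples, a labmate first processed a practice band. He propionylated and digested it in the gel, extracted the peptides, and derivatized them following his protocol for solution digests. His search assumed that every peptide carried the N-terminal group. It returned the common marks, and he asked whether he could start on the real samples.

He should strengthen the labeling first. Sixty minutes with 1% phenyl isocyanate under-labels gel-derived peptides, draining signal from rare marks, and his fixed modification conceals the leftovers. A longer wait may not be enough. Working under a fume hood, he should combine 10 µl of peptides at pH 8.5 with 3 µl of newly prepared 5% (v/v) reagent in acetonitrile, then keep them at 37 °C for 90 minutes. The size of the benefit is uncertain, so he should try another practice band and search both runs with the label variable.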